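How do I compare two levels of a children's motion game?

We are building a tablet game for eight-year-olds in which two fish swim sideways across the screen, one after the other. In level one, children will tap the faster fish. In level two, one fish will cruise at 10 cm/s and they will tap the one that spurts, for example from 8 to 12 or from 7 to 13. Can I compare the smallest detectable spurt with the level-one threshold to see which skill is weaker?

Best answer: Halve the spurt first. A fish going from 8 to 12 gains 4 cm/s, but is only 2 cm/s away from the cruising fish at either end. That doubling holds for any centred spurt. If speed estimates have equal, independent Gaussian noise, it leaves a child who is equally good at both levels with a spurt threshold 1.41 to 2 times the ordinary one. For children watching sideways motion, treat that range as a forecast, and look at your results on both scales.

Fit level two against finishing speed minus 10, and level one against test speed minus 10, using the same cruising fish as its standard. Take the 75% points, divide level two by level one for each child, and get a confidence interval for the group. Give the unhalved spurts as a follow-up analysis.

A tie shows equal sensitivity only if the children go by the fishes' starting or finishing speeds. To find out, try varying base speed widely between fish, since continued success would suggest they use the spurt. Call change detection weaker only if the rescored ratio is reliably above 1.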